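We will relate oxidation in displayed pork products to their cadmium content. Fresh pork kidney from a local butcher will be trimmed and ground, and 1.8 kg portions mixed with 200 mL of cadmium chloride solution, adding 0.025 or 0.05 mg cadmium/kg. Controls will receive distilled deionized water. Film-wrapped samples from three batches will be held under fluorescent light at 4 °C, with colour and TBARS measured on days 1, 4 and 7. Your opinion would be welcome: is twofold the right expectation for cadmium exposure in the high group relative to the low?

The choice of kidney matters here, because it is the organ in which pigs accumulate the highest cadmium concentration. As a rough guide, kidney from slaughter pigs contains 0.1 to 0.3 mg/kg, varying widely with feed and age, whereas muscle usually has around 0.01 mg/kg or less. Your additions of 0.025 and 0.05 mg/kg are therefore probably smaller than what the tissue already holds.

Twofold is right for the added dose, but not for total cadmium. Suppose the kidney contains 0.15 mg/kg. Mixing 1.8 kg with 200 mL of liquid dilutes this to 0.135 mg/kg in the control. Taking your additions as per kilogram of finished mixture, the low group would contain 0.160 mg/kg and the high group 0.185 mg/kg, a ratio of about 1.16. Across the rough background range above, the ratio would be about 1.1 to 1.2. It would approach two only if the kidney were almost free of cadmium.

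Native cadmium is largely bound to metallothionein, so freshly added cadmium chloride may behave differently, although it too will bind to tissue proteins. You can still test the effect of the added salt, but your aim is to relate oxidation to cadmium content, and differences between batches could exceed the whole treatment range. Similar colour and TBARS values across groups would thus be weak evidence that cadmium has no effect.

I would grind and mix each batch thoroughly before dividing it among all three treatments, measure its cadmium by ICP-MS or graphite furnace atomic absorption, and analyse against measured totals with batch as a block. For a true twofold contrast, set the additions after measuring the background, or use pork muscle, where your present doses would come much closer to it.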